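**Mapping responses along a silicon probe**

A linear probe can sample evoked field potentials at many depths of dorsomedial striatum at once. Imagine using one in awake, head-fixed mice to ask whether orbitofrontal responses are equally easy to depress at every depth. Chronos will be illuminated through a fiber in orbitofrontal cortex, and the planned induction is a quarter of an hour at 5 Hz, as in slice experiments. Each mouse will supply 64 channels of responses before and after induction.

A hurried analysis could present a flat map as evidence that these responses resist depression at every depth, when the induction was simply ineffective. One such 5 Hz session leaves orbitofrontal-striatal field potentials close to control values in awake mice. So does theta-burst given as 400 pulses in 50 Hz bursts. The explanation is unsettled, but expect the same with a different recording probe.

Build the map with 60 Hz, which depresses the response strongly. Because laboratories obtain differing results, and related protocols do alter other pathways in awake mice, verify the effect on your own rig.

Begin with 15 ms test pulses every five seconds, choosing a power between 8 and 30 mW that gives dependable responses. Collect 30 minutes of baseline. Apply two 60 Hz blocks of five minutes each, separated by 14 minutes. The second adds no further depression, but persistence beyond 14 minutes without it has not been established. Resume test pulses for 30 minutes. Keep control mice head-fixed for the same duration, with test pulses as their only stimulation.

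Next, average the striatal channels within each mouse, since 64 channels still represent one animal. Compare changes from baseline between groups using a confidence interval across mice. Enlarge the groups if the interval is broad. If they clearly match, test whether the signal can move at all, for instance by trying intraperitoneal cocaine at 20 mg/kg to enhance it, and then adjust the stimulation dose, pattern or site.

Dense striatal sampling does not establish that a decrease is synaptic. Cortex might have become less excitable, or the opsin less responsive, so that claim requires a look at evoked cortical spiking. Once the overall decrease is clear and sustained, divide the channels by depth and report the result as a map of evoked-response depression.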